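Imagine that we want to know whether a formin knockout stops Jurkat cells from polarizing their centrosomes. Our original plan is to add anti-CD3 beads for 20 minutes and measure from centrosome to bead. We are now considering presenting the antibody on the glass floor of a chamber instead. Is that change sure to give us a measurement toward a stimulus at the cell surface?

Notice the pairing of Jurkat cells with anti-CD3 beads. These cells can engulf such beads, so a centrosome that seems beautifully polarized may be sitting beside a bead inside the cell. Distance won't reveal the difference.

Will glass remove that ambiguity? Yes, because a cell cannot engulf the chamber floor. You still have to score polarization properly, of course. So put both lines on the stimulatory glass, take stacks of random fields, and count a cell as polarized only when both side views show its centrosome centered and down at the surface.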